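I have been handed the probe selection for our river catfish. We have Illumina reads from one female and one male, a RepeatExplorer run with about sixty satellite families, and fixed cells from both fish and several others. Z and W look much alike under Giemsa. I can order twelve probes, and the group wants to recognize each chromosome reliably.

What I need is a visible difference, and the female/male ratio only reports genome totals. If a family has 40 units on autosomes, one on Z and six on W, its ratio is 47/42, about 1.1. I would overlook it, along with anything present equally on different arms. Meanwhile, an autosomal array that happens to be megabases longer in our female could top the table.

So at least six probes will be chosen regardless of ratio. I will start with families on the sex chromosomes of related fish, then those sharing a supercluster with ribosomal DNA, then clear tandem repeats of both the highest and moderate abundance, the latter roughly 0.1–0.25% of the genome.

Up to six will have normalized ratios of at least 2 or below 0.75, or no male reads. Abundant ones go first in each direction, but rare, strongly female-biased ones stay eligible as possible W-exclusive markers.

The split is a judgment call based on few species. I will check arms, positions, site numbers and intensity in several fish per sex, including the sequenced pair.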